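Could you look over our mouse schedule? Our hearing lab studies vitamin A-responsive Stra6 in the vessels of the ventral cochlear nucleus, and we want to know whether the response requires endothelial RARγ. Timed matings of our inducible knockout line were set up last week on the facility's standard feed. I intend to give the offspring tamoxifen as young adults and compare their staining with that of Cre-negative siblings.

Act while those females are still pregnant. Standard feed turns Stra6 on early, and signal established before deletion can survive for weeks and pass for receptor independence.

Remove dietary vitamin A at embryonic day 14, continuing through nursing and weaning while watching growth. Inject both genotypes with tamoxifen at four weeks. A week later, supply a matched diet with 14,000 IU/kg vitamin A, and collect after seven days. Leave some of each genotype unsupplemented as baselines. Controls should regain Stra6, while knockouts must now induce it without the receptor.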